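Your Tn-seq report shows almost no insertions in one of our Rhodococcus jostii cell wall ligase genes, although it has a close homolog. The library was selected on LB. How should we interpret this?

Treat the gene as a candidate for being essential, or important for growth, on LB. A close homolog doesn't contradict that, since it may be poorly expressed on LB or have a different substrate or role. Slow mutants also drop out of a pool, so the gap doesn't prove lethality.

I'd check three things in the data before doing bench work:

- Reads may have been discarded because they also map to the homolog. If the genes share long, nearly identical stretches of DNA, remap with ambiguous reads retained and see whether the gap fills.
- The gene may have too few insertion sites. This matters especially with Himar1, because TA sites are scarce in this GC-rich genome. Fewer than about ten is weak evidence unless the library is well saturated. Insertions confined to the gene's ends are still compatible with essentiality.
- Insertions may be polar on an essential downstream gene, so look at the operon and any orientation bias.

If the signal holds, attempt an in-frame deletion with and without a complementing copy, or use inducible CRISPRi with guides that avoid the homolog. Then express the homolog from a constitutive promoter, as rescue would suggest that it can do the job but is normally underexpressed. Try selecting the deletion on minimal and osmotically supported media too, since the requirement may be specific to LB. A wall mutant with a backup enzyme can occasionally need high sucrose to be recovered, yet grow normally without it once established. That may not apply to Rhodococcus, so check by moving any confirmed mutants back to LB.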